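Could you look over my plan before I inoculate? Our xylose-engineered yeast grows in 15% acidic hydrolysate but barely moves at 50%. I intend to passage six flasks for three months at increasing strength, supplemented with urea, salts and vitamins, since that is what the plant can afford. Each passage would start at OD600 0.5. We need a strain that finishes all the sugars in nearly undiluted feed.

Switch four flasks to 10 g/L yeast extract, and restart all six at OD600 0.1 or less, since heavy inocula survive without adapting. Xylose is consumed after hexoses and acetate. Cultures on urea may stall before reaching it, so you could select tolerance alone. Well-fed cultures grow into the xylose phase, and some retain that ability on cheap nutrients. Others won't, so finish by screening isolates in concentrated plant medium, ranking by leftover xylose and biomass. The evidence is narrow, so assay your urea flasks: if they already exhaust xylose, enrichment may be unnecessary.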